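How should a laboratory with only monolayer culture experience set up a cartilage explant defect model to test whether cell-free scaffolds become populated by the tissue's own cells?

I'd use bovine cartilage rings with the scaffold pressed into the centre. Get unopened calf stifles on the day of slaughter, open them aseptically, and keep the cartilage wet with PBS containing antibiotics. Cut 8 mm discs with a biopsy punch, trim from below to about 2 mm thick without bone, and punch a central 4 mm hole. A simple centring guide saves many rings.

Wash, rest overnight, and insert scaffolds slightly wider than the hole, since cells cross gaps poorly. Culture in 24-well plates coated with 2% agarose to prevent outgrowth onto plastic. Use 2 mL DMEM/F12 with 5 to 10% serum, antibiotics and 50 µg/mL ascorbate-2-phosphate in your usual incubator, changing it three times weekly.

Start with six rings per condition and time point, spread across three animals, harvesting at day zero and weeks four and eight. Include empty defects, fibrin or collagen as a comparator, and freeze-killed rings. Check viability with live/dead staining, expecting a thin dead margin at cuts. Count nuclei and measure penetration on vertical H&E or DAPI sections, separating surface cells from those inside.

In the same sections, grade the articular surface from 0 (smooth) to 3 (lost). It can erode in culture and release cells, making deteriorating rings look better at recruitment. Evidence for this is mixed, so plot your counts against erosion before ranking scaffolds.

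Adult cartilage gives a tougher, more clinically relevant test, while osteochondral plugs are better if marrow cells matter. Run a two-week pilot first to practise sterility and sectioning, embedding in agarose before processing so the cores stay put.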